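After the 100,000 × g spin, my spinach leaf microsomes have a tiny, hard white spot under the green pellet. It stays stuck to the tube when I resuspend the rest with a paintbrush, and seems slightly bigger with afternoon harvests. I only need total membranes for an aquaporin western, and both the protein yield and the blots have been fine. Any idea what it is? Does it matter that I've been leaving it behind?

It's almost certainly starch. Grains released from broken chloroplasts are much denser than membranes, so any that escape the clearing spin reach the bottom first and pack into a hard white spot. Leaves accumulate starch through the day, which fits your afternoon harvests. Spinach also contains calcium oxalate crystals, which could contribute a little.

Leaving it behind is the right thing to do. Your aquaporins are in the green membrane pellet, and starch can make samples viscous when heated in sample buffer. With good yields and blots, keep brushing off the membranes as you are.

If you're curious, add a drop of Lugol's iodine to the leftover spot. Starch turns blue-black, while oxalate doesn't. Should it ever become a nuisance, harvest early in the light period or repeat the clearing spin at about 10,000 × g for 10 to 15 minutes, leaving the last bit of supernatant behind.

For samples you want to compare, do harvest at a consistent time, because aquaporin abundance and phosphorylation can also vary over the day.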